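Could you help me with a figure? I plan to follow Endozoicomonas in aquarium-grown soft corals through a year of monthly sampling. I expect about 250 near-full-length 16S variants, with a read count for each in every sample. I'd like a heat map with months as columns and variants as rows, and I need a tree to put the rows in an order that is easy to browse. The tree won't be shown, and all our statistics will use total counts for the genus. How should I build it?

Data like yours arise when 16S genes are amplified from a mixed community, sequenced and sorted into variants. Each variant represents a gene sequence, and since an Endozoicomonas genome can carry divergent copies, several rows may come from one organism. A tree then estimates how those sequences are related.

With hundreds of sequences from this genus, that estimate depends heavily on the method. Likelihood, parsimony and Bayesian trees differ, pair by pair, on about two-thirds of their splits. This matters when someone points to a branch and calls it specific to a host group. For that claim, you would keep one copy type as a precaution, build all three trees and accept only clades common to them all.

Your tree only sets the row order, and your statistics use genus totals. A different tree would shuffle the rows without changing any count or test, so the ordinary procedure is right.

1. Gather all the variants that will appear in the figure, whatever their copy type, and check that they are in the same orientation.

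2. Align them with MAFFT, adding Hahella and Zooshikella as outgroups, and inspect the alignment for obvious errors.

3. Infer one maximum likelihood tree, using GTR with gamma rates. You don't need bootstraps for this purpose.

4. Root the tree on the outgroups, remove those tips and export the order of the remaining ones.

5. Sort the abundance table into that order, check that every variant appears exactly once, and draw the heat map with the months in sequence.

6. Say in the legend that the rows are 16S variants ordered by a likelihood tree for display. Avoid labeling blocks of neighboring rows as lineages.

Calculate the genus totals directly from the count table, as you intended. Build the one tree and go ahead with the figure.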